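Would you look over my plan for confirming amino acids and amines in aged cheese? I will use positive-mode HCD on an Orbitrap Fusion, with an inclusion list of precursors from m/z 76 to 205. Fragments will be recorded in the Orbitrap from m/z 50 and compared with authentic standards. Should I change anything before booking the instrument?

Your settings suit these compounds. A start of 50 can cause trouble on a Fusion when precursors exceed about m/z 250, because fragments beyond roughly five times the start can come out weak. That effect is sparsely documented and differs between labs, so for heavier targets you would test 50 against 85 on a standard near 400.

Your list ends at 205, so all your fragments fall below the vulnerable region. Starting higher would remove useful ions, such as proline's at m/z 70. Book the instrument and scan from 50 as planned.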